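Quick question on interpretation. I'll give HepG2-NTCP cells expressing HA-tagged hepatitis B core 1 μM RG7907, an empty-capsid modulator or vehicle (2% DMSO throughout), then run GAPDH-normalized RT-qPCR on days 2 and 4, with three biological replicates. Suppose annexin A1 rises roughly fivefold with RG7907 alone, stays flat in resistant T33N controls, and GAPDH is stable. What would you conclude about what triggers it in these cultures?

I'll follow the signal from the cells to the final ratio. RG7907 enters, binds core dimers and misdirects their assembly into aggregates. It could also hit a host target, but that target would be present in the T33N cells too, and they stay flat. Provided the lines express comparable core, the response needs drug-sensitive core. The 2% DMSO can change HepG2 gene expression, but every well receives it.

Next the cells make annexin A1 RNA, and I wonder whether a hepatoma line responds in a way normal hepatocytes wouldn't. It might, but the same background is present in every arm, so it cannot explain the difference between them. That limits extrapolation to liver without changing what triggers the response in these cultures.

At harvest, dying cells may float off and take their RNA with them. Could I just be enriching for survivors that already had high annexin A1? Selection alone would require losing at least roughly 80% of the cells while sparing the high expressers, which would be conspicuous and seems much less likely than induction. The remaining RNA goes through extraction, reverse transcription and amplification, where general losses affect both transcripts. With GAPDH stable, a shrinking denominator cannot supply a shift of about 2.3 cycles.

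I would conclude that annexin A1 mRNA rises because RG7907 acts on core protein, most likely through the aberrant assembly and aggregation it causes. The flat result with the empty-capsid modulator, at an active dose, argues that simply binding core or driving it into capsids is insufficient, while T33N argues against an off-target effect. I wouldn't yet say whether the aggregates are sensed directly or act through downstream stress, or whether annexin A1 causes any cell death, but the trigger is an on-target, core-dependent effect of RG7907.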